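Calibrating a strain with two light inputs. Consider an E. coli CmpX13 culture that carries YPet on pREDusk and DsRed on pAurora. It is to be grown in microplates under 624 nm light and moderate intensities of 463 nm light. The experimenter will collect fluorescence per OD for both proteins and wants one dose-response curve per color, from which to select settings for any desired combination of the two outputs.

Separate curves are valid when each circuit ignores the other's light, so begin by looking at which plasmids share the cell. Independence fails when pREDawn accompanies pCrepusculo, whose reporter is then lower without red than with it. It also fails when pREDawn accompanies pAurora, where both circuits are designed to respond to cI and strong expression of either requires both colors.

Here the red circuit is pREDusk. Although pAurora contains a cI inverter, it leaves pREDusk unaffected, and each reporter in this pair follows only its own color. Very strong blue may trigger the red circuit, but the planned intensities are moderate. The ordinary calibration therefore applies.

1. Inoculate replicate wells from one starter culture. Include medium blanks and cells without fluorescent proteins.
2. Prepare a red series and a blue series, each running from zero to the intended working maximum. Keep the blue series within the moderate range.
3. Use one pulse schedule throughout. A workable one is 20 seconds on and 180 seconds off, for which the time-averaged intensity is one tenth of the intensity during a pulse.
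4. Grow all wells for the same time at the same temperature, then read OD and both fluorescence channels.
5. Subtract the medium blanks, divide fluorescence by OD, and subtract the corresponding value for the nonfluorescent cells.
6. Fit YPet against red intensity and DsRed against blue intensity. YPet falls as red increases, because pREDusk is repressed by light. DsRed rises as blue increases, because pAurora is activated by it.
7. Read the intensity for each target output from its own curve, staying inside the calibrated range, and apply the two colors together.

Darkness gives mainly YPet, blue alone gives both proteins, red alone gives little of either, and the two colors together give mainly DsRed. No interaction term or change of plasmid is required. Keep this strain and set each channel from its own curve.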